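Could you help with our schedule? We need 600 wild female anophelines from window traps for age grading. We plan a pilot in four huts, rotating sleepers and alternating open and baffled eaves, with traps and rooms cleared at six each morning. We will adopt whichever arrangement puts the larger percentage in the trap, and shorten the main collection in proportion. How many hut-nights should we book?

Your schedule rests on a fraction whose denominator could respond to the very change you are testing. When a denominator drops, the fraction grows without any more of the thing you want. Cell biologists meet this with certain inhibitors of the enzyme AKT. Long treatment can lower total AKT, which inflates any measure of its phosphorylated form expressed against that total.

Your denominator is trap plus room. Baffles can leave fewer mosquitoes in the room, possibly by making entry harder. A move from 50% to 70% would tempt you to cut more than a quarter of your nights, and if the nightly trap catch were unchanged, you would finish about 170 females short.

A higher share under baffles doesn't establish that more mosquitoes are being steered into the trap. Experience varies among groups, so use the pilot to check. List female anophelines per hut-night for trap, room and both together, and estimate each baffled-to-open ratio with its confidence interval, adjusting for hut, sleeper and date. Choose on the trap ratio, then divide 600 by that arrangement's mean trap catch. At five per hut-night, book 120 hut-nights, plus a margin for uncertainty in that mean.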